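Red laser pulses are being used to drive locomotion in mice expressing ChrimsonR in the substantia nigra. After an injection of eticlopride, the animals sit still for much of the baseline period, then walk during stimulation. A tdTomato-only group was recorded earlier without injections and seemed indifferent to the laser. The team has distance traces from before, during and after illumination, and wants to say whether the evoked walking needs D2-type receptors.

Most people would first test light-on against baseline in the drugged opsin mice and call any rise receptor independence. To see why that fails, follow each pulse along its two routes.

One route passes through the opsin. The other includes everything else about illumination, such as a visible flash. The measured rise, Δ, in centimetres per minute, is their sum. Eticlopride could shrink the first contribution while enlarging the second, and one sum cannot determine two unknowns. Laser-off periods contain neither contribution, while the earlier controls describe only undrugged animals.

The missing equation comes from tdTomato mice given eticlopride, whose Δ contains the second contribution alone. Thus:

Opsin contribution = mean Δ(ChrimsonR) − mean Δ(tdTomato).

Run both groups under drug and vehicle, with equal illumination and laser experience, and calculate this difference and its confidence interval for each treatment. Claim survival only if the drugged opsin mice reliably exceed the drugged controls. Subtract the vehicle difference from the drug difference to test weakening.

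Drug-induced light responses are sparsely documented, so check for one by comparing the two control conditions.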